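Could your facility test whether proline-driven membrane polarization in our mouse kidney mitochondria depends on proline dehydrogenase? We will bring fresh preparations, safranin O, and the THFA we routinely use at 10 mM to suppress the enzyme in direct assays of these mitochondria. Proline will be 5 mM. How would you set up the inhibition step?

Assigning a function by inhibitor can mislead when the compound's effectiveness is assumed from another tissue, since a failed block resembles an uninvolved enzyme. S-5-oxo is an example. At 10 mM it inhibits proline-driven respiration in mouse liver mitochondria but, for unknown reasons, hardly at all in kidney, so resistance to it doesn't exclude proline dehydrogenase.

Your request involves no such assumption. THFA works in both tissues, and your own assays already establish its action in this material. Bring that stock. We will record polarization with 5 mM proline as the sole substrate, compare 10 mM THFA with vehicle, and attribute the THFA-sensitive response to the enzyme.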